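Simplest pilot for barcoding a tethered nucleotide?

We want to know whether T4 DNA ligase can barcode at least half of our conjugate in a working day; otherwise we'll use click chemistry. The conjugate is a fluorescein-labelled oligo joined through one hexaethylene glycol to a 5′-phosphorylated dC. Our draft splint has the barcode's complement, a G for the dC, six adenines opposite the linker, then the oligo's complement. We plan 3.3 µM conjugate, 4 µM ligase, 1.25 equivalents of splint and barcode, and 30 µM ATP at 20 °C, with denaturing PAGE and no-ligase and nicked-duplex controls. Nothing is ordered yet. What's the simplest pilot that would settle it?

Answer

A single reaction would settle this if it worked, so the question is whether you could believe a failure. The ligase normally grips duplex on both sides of the nick, and on the phosphate side you offer one base pair followed by a flexible chain. Expect slow turnover, which your roughly stoichiometric enzyme is well chosen to offset. Eight hours at 20 °C should leave most of it active, and reasonably long splint arms will stay annealed.

Could the ATP run out? You have about nine equivalents per conjugate, and charging all the enzyme once takes only 4 µM, so probably not. The likelier development over the day is accumulation of adenylylated conjugate. If the enzyme transfers AMP, lets go before sealing and then recharges, it cannot finish that molecule, and the yield stalls. Your low ATP already works against this, so I would leave it alone, but an early rate cannot safely be extrapolated to eight hours.

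What could really produce a misleading negative is the six adenines. Hexaethylene glycol has about the backbone length of three nucleotides and reaches a little over 2 nm only when fully stretched. Six stacked adenines span about the same distance. They can bend or loop out, but the linker would tend to pull the lone dC away from its G, and poor alignment there also favours abortive adenylylation. Your nicked duplex would ligate perfectly and tell you nothing about this. I cannot predict the best gap, but extra unmodified splints are cheap.

Order three splints, with two, four and six adenines, and run them side by side under your stated conditions and controls. Sample at one, four and eight hours. Score full-length product against total lane fluorescence, counting any slightly shifted adenylylated band as unligated. If any splint reaches half, use it, and otherwise move to click chemistry. I am unsure the ligase will pass, but reasonably sure this one gel gives it a fair trial.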